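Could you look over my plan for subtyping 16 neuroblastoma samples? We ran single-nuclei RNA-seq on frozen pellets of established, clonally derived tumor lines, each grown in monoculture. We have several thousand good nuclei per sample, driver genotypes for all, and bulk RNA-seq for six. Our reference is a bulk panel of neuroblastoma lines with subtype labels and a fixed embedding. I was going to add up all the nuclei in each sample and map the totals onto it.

Go ahead and add them all up. Pooling causes trouble when a sample contains stromal, immune or adjacent normal cells, whose share of the nuclei may differ from their share of bulk RNA and can draw the profile toward the wrong subtype. For a surgical specimen, I would sum only neoplastic nuclei. Your pellets are clonal tumor monocultures, so there are no normal cells to remove.

1. Apply your usual quality filters, then sum the raw counts of all remaining nuclei for each line.

2. Quantile-normalize the totals to the panel's log-scale distribution.

3. Correct for platform, because nuclear RNA still differs from whole-cell RNA. Fit each gene in the panel against batch and driver genotype, giving zero weight to lines of unknown genotype. Across your samples, calculate offset = mean(observed expression − panel expectation for that genotype), and subtract that gene's offset from every profile.

4. Keep the variable genes that defined the panel's clusters. Fill in any missing gene with its mean in the 15 or so closest bulk samples by cosine distance.

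5. Center the genes consistently with the panel, project into the existing embedding without refitting it, and assign each line the subtype of its labeled neighbors.

6. Confirm the labels with subtype markers and correlations to the subtype centroids. Agreement with genotype is not fully independent support, since genotype went into the correction. If filtering leaves any line with few nuclei, resample them and withhold the label if it keeps changing.

Labs have had mixed success transferring bulk subtypes to nuclear data, so check that your six lines with both measurements land near their own bulk profiles. If one does not, look at sample identity, culture conditions and the platform correction.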